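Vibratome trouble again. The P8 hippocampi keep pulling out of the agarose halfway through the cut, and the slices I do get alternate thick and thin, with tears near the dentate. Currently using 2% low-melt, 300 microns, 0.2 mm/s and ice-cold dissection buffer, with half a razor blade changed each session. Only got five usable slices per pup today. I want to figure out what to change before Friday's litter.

The agarose is the first thing I'd change. At 2% it is probably too soft, and a wet hippocampus bonds poorly to it, so the tissue shifts under the blade. That could explain the pulling out, uneven thickness and tears together.

On Friday, use 3% low-melt, going to 4% if needed, fully dissolved and held at 37°C. Wick off the buffer with filter paper, then roll each hippocampus gently through one dish of molten agarose before embedding it in fresh, which removes the liquid film. Set it on ice straight away. Peel off the meninges beforehand, especially along the dentate side, because they catch on the blade and drag the tissue.

The next suspect is movement of the block or blade. Trim the block short with a broad base and 2 to 3 mm of agarose around the tissue, with the hippocampus upright for transverse slices. Glue it to a dry plate with a thin film of cyanoacrylate, add a 4% agar backstop, and tighten the stage and blade clamps.

Then reduce the drag by slowing to about 0.1 mm/s, with an amplitude of 1 to 1.5 mm. Keep the 300 microns and cold buffer. Use a fresh, degreased blade every pup or two, and check that snapping it hasn't bent the edge, since cutting it with scissors or snapping it carelessly can warp it.

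Before Friday, cut a blank 3% block. If that alternates thick and thin, the fault is mechanical, so check the mounting and blade angle, and run the vertical vibration calibration if your machine has one. If it cuts evenly, concentrate on embedding. A clean, empty socket after the tissue escapes points to poor bonding.

If the first pup still gives trouble, skip the agarose, glue down the hemispheres and cut horizontally, letting the surrounding brain support the hippocampus. For organotypic cultures, a tissue chopper at 350 microns is often easier still.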